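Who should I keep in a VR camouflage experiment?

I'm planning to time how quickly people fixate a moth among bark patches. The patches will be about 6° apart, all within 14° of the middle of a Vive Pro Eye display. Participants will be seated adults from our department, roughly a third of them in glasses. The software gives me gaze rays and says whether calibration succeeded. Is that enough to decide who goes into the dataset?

A dataset filtered on that message could omit perfectly trackable glasses wearers while scoring some of the remaining ones as looking at the wrong patch. Even after a successful calibration, glasses make data less accurate and less precise. Errors of at least 5° are around ten times as frequent, which matters a great deal at your spacing.

To avoid needless exclusions, start with the hardware. Glasses tend to catch the light-blocking rubber along the bottom of the headset and fold it against the lenses, where it covers illuminators used for tracking. The wearer won't necessarily see anything wrong. Fog tends to form too, mainly in the cold or in the day's first session. Those observations are informal, and a simple reseat could be why retries work, but with the flaps down you can generally calibrate.

1. Give the headset time to warm. No set time is known, so go by whether its lenses and the glasses remain clear during wear.
2. Turn the flaps down as it goes on, make sure they remain off the lenses, and calibrate in glasses.
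3. If that fails, examine flaps and fog whatever the person says about the image. Refit and run it again.
4. In every session, display head-fixed dots over the full range of patch positions and depths. Throw away each dot's first 0.5 s and analyze the next 1 s.
5. For each sample, compute error = arccos(g · t), where g and t are unit vectors for gaze and eye-to-target direction. The mean is accuracy and the standard deviation is precision.

Don't expect this to bring glasses wearers level with everyone else, and include some when piloting your spacing.

When errors are too large, check flaps and fog, refit and remeasure. Before dropping the person, try their own contacts or, if they calibrate, bigger patches farther apart. Keep everyone whose errors let you tell the moth from its neighbors.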